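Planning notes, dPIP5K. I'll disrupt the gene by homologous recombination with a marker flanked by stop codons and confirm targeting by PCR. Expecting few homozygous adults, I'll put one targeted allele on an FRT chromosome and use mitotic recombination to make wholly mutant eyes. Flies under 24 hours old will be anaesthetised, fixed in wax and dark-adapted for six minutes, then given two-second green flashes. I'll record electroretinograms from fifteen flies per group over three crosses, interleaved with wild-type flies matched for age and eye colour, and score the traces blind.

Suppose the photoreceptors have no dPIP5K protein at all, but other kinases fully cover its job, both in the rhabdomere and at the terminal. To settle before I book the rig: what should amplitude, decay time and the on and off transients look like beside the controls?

Mitotic recombination makes everything distal to the FRT site homozygous, including any stray mutation linked to my single allele. To alter the traces, though, it would have to lie on that arm and disable one of the small minority of genes needed for eye function. That is unlikely, and nothing here suggests it. With full compensation, PIP2 supply and transmitter release will be normal, so the mutant eyes should match the controls. I expect the same sustained corneal-negative amplitude, roughly 10–20 mV for bright flashes, the same decay time after light-off, and normal on and off transients. Differences should fall within ordinary fly-to-fly scatter. I'll book the rig as planned.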